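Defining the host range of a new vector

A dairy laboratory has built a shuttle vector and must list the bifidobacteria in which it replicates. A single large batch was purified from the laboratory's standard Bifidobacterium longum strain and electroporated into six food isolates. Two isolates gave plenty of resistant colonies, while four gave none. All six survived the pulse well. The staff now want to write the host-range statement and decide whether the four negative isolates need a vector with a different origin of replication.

Colonies on these plates arise only when a plasmid enters a cell, escapes its restriction enzymes, and then replicates and confers resistance. An empty plate does not reveal which step failed.

Here, every isolate received DNA methylated by another strain. Restriction–modification systems vary even within a species, so those marks may protect nothing. They can even make the plasmid transform worse than unmethylated DNA, possibly by attracting enzymes that cut methylated sites. How often this happens is unknown.

Before writing the statement, move the verified vector into dam⁻ dcm⁻ E. coli and purify it there. Where an isolate has its own restriction-deficient derivative with intact methylation, use that as its donor instead. Retest each negative isolate in triplicate, giving one batch of cells equal amounts of the old and new DNA, and include a no-DNA control.

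Add any isolate with confirmed transformants to the host range. Report the rest as unresolved, since unmethylated DNA can also be cut. A different origin may eventually be needed, because no DNA source rescues an incompatible replicon, but the present plates do not establish that.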